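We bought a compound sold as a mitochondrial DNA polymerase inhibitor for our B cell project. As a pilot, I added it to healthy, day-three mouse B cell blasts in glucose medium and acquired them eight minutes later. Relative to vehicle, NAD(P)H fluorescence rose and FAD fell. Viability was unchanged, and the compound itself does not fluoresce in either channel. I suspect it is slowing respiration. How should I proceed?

A hasty report would blame mitochondrial DNA loss because of the label on the vial. Eight minutes is far too short to deplete that DNA or the proteins it encodes, so read your data as an acute response.

Sustained replication failure is where interpretation can flip. Activated B cells may then hold NAD(P)H near resting values and have a higher redox ratio while consuming less oxygen. That calls for resting comparators, specified glucose and an oligomycin response test. Results differ among groups, so verify the direction in any future multiday treatment.

For this pilot, use the standard analysis. Split one culture across vehicle and several doses, keeping medium, timing and temperature identical. Calculate FAD/(NAD(P)H+FAD) from live-cell medians, and plot both channels too. Include rotenone plus antimycin A, at 1 µM each, as a positive control. Rising NAD(P)H with a falling ratio supports your suspicion. Measure oxygen consumption over the same interval to confirm what would be an off-target effect.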